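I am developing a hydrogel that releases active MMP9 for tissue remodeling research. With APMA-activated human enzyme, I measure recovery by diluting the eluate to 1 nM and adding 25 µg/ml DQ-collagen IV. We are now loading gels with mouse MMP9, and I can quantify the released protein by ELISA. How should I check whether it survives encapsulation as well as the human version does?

Most people would reuse the collagen assay, since it already works for the human eluate. That could make a harmless gel appear to destroy its cargo. The substrate is human collagen IV, on which 1 nM human MMP9 gives a rising trace but active mouse MMP9 reportedly matches the blank.

Measure recovery for both species with 25 µg/ml DQ-gelatin over 30 minutes. Start near 0.25 nM human and 1 nM mouse enzyme, and use dilutions to establish a proportional range. Use empty-gel eluate as the blank, and prepare an unencapsulated reference for each species in that same eluate.

For every sample, calculate (sample slope − blank slope) / enzyme concentration. Divide the released enzyme's value by its own reference to obtain the fraction of activity retained, then compare those fractions. If the mouse reference fails on gelatin, examine its activation or quality before blaming the gel.

The collagen finding has only thin support, so check both unencapsulated enzymes on your collagen lot once. It says nothing certain about remodeling in living tissue.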